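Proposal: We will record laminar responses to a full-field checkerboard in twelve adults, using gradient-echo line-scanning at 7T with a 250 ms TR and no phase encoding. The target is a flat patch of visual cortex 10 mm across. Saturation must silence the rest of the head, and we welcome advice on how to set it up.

Review: You are asking a very large suppressed region to have a very precise border. A selective pulse's edge spreads roughly in proportion to the thickness it covers, divided by its time-bandwidth product. Head-covering slabs therefore spare tissue well inside their drawn outlines, and your readout would add neighbouring folds to the depth profile.

Standard slabs could suit this patch, but their line can be far wider than the nominal gap. Some set-ups give 7–9 mm at +4 mm, while others need overlap to match that. Please add a calibration, using phase-encoded images at functional timing and an unsaturated reference. Begin at or just above your intended positive gap and step down, overlapping only while enough centre signal remains. Keep the narrowest setting with adequate temporal SNR. Because narrowing saturates the line itself, smaller targets would call for thin, sharp inner bands plus thick outer ones, which can reach about 4 mm.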